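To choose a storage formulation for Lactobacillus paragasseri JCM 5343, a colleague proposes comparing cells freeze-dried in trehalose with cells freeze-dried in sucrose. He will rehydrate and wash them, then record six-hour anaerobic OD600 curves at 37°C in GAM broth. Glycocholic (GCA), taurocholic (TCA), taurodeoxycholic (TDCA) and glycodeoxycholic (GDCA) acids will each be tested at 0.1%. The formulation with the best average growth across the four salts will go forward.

The weak point is the GDCA curve, which supplies a quarter of the score. On evidence that is still anecdotal, GAM containing 0.1% GDCA turns solid over time. A number from a solidifying culture cannot safely be read as growth, and averaging would hide it while still letting it decide a close contest. The other three salts are usable at 0.1% with this strain.

He should draft the assay with 0.05% GDCA, which permits a six-hour time course, and check his own materials before using many vials. The pilot needs GAM with 0, 0.05% and 0.1% GDCA, plus GCA, TCA and TDCA at 0.1% each. Every medium should be incubated without cells and with each formulation at assay density, under the planned conditions. Tilting the tubes hourly for six hours will show which ones keep flowing.

In the main run, he should confirm that the cultures pipette normally at the final reading. He should also inspect them for precipitate. This strain produces it on TDCA agar, and any that forms in broth would add to OD600.

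Results should be shown salt by salt, relative to each formulation's bile-free control, before any averaging. If GDCA is at half the dose of the rest, he must say so. The formulations can still be compared, provided both face the same doses, but the score will not describe tolerance of four salts at 0.1%.

If selection requires at least 0.1% GDCA and that broth thickens, he should use MRS agar containing 0.1%, 0.25%, 0.5% and 0.75%. Plates need five days anaerobically at 37°C and a bile-free control that grows. About 0.25% GDCA should stop this strain. That endpoint has no time course and belongs outside the average.

The plan can proceed at 0.1% GDCA if all those pilot tubes stay fluid. If not, he should use 0.05% for both formulations, or less if that thickens too.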